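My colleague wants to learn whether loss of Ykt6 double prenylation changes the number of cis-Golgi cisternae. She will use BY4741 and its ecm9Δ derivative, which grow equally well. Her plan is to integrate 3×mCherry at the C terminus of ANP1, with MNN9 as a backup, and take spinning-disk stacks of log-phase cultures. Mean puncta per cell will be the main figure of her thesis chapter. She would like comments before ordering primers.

A puncta count comes from a strain that has accepted a tag and from cisternae that hold enough tagged protein to stand out. Her plan assumes that the deletion affects neither requirement, and normal growth cannot assure that.

She should expect trouble making these strains. Anp1 accepts this tag in wild type, but both of her choices are hard to tag in ecm9Δ. The evidence is failed construction alone, thinner for Mnn9, and the cause is unknown. Most Golgi glycosyltransferases, including untagged Anp1 and Mnn9, are also reduced in Golgi purified from the mutant, albeit by a single purification approach. She could therefore end up with no strain, or mistake less marker for fewer cisternae.

I recommend the following revisions.

1. Tag the candidate and SEC7 in both strains in parallel. Sec7 accepts 3×mCherry in the mutant, but it marks the late Golgi and cannot replace a cis marker.
2. If SEC7 fails as well, troubleshoot the transformation. If only the candidate fails, and only in the mutant, try another marker or tag. Smaller tags remain an open question. Dissect tetrads before describing any combination as lethal.
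3. Consider Yol107w as a starting point. It accepts C-terminal 3×EGFP in ecm9Δ, but is not established as a cis imaging marker. Check its colocalization with Anp1 in wild type, which tests only where it normally resides.
4. For any marker, compare total and punctate fluorescence between strains at identical settings. If it is dimmer or more dispersed in the mutant, its counts are unreliable.
5. Confirm any difference with a second cis marker that is not a glycosyltransferase. Mnn9 cannot corroborate Anp1, because they can fall together. Even an unrelated protein may depend on Golgi recycling, so agreement gives support rather than proof.

She should order control and alternative-marker primers now, and commit the chapter only to markers checked in both strains.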